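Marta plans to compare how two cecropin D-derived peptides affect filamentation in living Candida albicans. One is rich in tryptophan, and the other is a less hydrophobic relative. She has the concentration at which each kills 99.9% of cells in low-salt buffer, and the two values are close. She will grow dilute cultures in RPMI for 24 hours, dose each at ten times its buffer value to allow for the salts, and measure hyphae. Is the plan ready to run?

It is not, because one multiplier cannot serve both peptides. In dilute RPMI cultures, the tryptophan-rich peptide already inhibits by 90% at its buffer killing concentration, whereas its relative needs about 30 times its own. Marta would push the first far past its sublethal range while leaving the second short of that inhibition. Her images would then largely reflect the choice of doses.

She should give each peptide its own twofold series in RPMI, from 0.4 to 100 μM, making sure that it reaches below the buffer value. The series needs an untreated control and the same inoculum and duration as her experiment. She can then measure hyphal length, stain with Sytox Orange, and pick a concentration that shortens hyphae partly while leaving most membranes intact. That window can be narrower than one dilution step, so she should fill in intermediate concentrations if no well qualifies. Because she wants living cells, she should also count colonies.

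Marta should drop the tenfold rule and expect to use the tryptophan-rich peptide below its buffer value.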